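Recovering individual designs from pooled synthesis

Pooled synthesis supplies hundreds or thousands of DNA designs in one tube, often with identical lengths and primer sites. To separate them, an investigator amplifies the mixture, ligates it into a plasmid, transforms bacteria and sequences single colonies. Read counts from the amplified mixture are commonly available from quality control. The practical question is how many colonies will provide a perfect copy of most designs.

Those counts precede cloning, which can deplete designs beyond the reach of extra picking. Forecasts built on them may overshoot by tens of percentage points, although no general correction is established. Instead, sequence plasmids scraped from many more colonies than will be picked, keeping sister plates. Expected coverage after N picks is the mean of 1 − (1 − u·p·q)^N over all designs. Here p is the plated frequency, including zeros, while pilot clones supply the usable fraction u and error-free fraction q. A plateau below the target calls for recloning or resynthesis.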